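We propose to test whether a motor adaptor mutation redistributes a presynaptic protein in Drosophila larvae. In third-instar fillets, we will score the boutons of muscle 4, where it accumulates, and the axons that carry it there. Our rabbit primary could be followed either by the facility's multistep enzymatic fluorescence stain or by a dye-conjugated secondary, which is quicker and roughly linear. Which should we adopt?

This aim compares sites likely to hold very unequal concentrations. Linearity helps only above the detection limit, and travelling cargo can fall beneath it in every genotype while weakened transport still supplies the terminus. Blank axons and labelled boutons could then persuade you that the adaptor is dispensable.

For Cdh23 in zebrafish hair cells, conjugated secondaries label bundles but miss the cell-body pool even in wild type, and exposing its loss in mutants takes amplification. Your protein may differ, so pilot both methods on wild type, with no-primary and target-deficient controls. Try biotinylated secondary (1:250, overnight), avidin-biotin-peroxidase (25 minutes) and fluorescent tyramide (1:50, 20 minutes). If only this reveals specific axonal signal, adopt it for axons, developing all genotypes alike, and retain the conjugate for boutons.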